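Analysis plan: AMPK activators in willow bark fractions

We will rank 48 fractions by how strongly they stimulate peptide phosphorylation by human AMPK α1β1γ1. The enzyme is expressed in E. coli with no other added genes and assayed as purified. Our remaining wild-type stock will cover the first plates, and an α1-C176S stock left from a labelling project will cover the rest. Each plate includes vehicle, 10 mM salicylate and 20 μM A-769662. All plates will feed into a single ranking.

The two stocks differ at the activation-loop cysteine, which affects how they are phosphorylated in bacteria. Wild-type autophosphorylates β1-Ser108 on roughly half or more of its molecules, whereas C176S emerges with none detectable. Because pSer108 stabilises the pocket used by salicylate and A-769662, fractions acting there would look weak on the mutant plates. Normalising to a reference drug that barely responds would not repair the ranking. We will therefore proceed as follows.

1. We will confirm that the replaced cysteine lies two residues after the threonine conventionally called Thr172.
2. We will blot equal amounts of both untreated stocks for total α1, total β1, pThr172 and pSer108, with CaMKK2-treated wild-type as a positive control. We expect equal subunit levels, no pThr172, and pSer108 in wild-type only. Evidence for this pattern is limited, and occupancy may vary with culture conditions, so our own measurements will decide.
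3. We will test the mutant with A-769662 plus AMP. Synergistic activation will show that it is functional despite a poor response to the drug alone.
4. Most importantly, we will match phosphorylation before screening. Both stocks will receive CaMKK2 and MgATP until pThr172 and pSer108 reach a plateau. We will confirm occupancy by mass spectrometry, since the substitution could alter pThr172 antibody binding.
5. We will check that both treated stocks respond to AMP and A-769662 separately, and pool plates only if the reference responses agree.
6. To ask whether a hit depends on Ser108, we will treat fresh C176S with ULK1 and MgATP, initially for 30 minutes. No phosphatase is needed beforehand. After verifying pSer108 without pThr172, we will compare activation against a sample incubated without ULK1. A version also carrying S108A will control for ULK1's other sites.

Our conclusions will apply to α1β1γ1 only.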